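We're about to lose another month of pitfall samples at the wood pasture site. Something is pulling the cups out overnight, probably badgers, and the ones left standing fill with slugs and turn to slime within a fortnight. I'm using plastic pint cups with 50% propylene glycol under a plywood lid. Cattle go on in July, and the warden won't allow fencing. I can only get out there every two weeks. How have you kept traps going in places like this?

I'd put each trap under a sheet of heavy weldmesh, staked flush with the ground. Use a piece about 60 cm square with 25 mm openings, held at the corners by 40 to 50 cm hooked rebar pins driven fully home, so there is no edge for a badger to lift and nothing to catch a hoof. Clear the pins with the warden, especially near veteran tree roots or setts. Sink a length of drainpipe as a sleeve, with the cup fitting snugly and its rim level with the soil, so it resists trampling and changes quickly. Wire a small, low rain cover to the mesh, since cattle will kick loose plywood about.

The slime is probably from slugs and rain diluting the preservative. Go to neat or nearly neat propylene glycol, about 150 to 200 ml per cup, with a drop of unscented detergent, and replace it every visit. Glycol is sweet and may be attracting the badgers, so a bittering agent such as denatonium benzoate is worth adding. Avoid ethylene glycol, which is poisonous to stock and wildlife. If big slugs still get in, add a 12 to 15 mm mesh insert, though this can reduce catches of large Carabus. Pick slugs out on collection, rinse the catch, and get it into 70 to 80% ethanol that day.

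Try this on a handful of traps now, with a trail camera on one, so you have a round or two to adjust before July. Keep traps away from badger paths, troughs, gateways and the shade where cattle gather, and put out about a quarter more than you need. Once you settle on a design, use it throughout, running a few old traps alongside if you need to compare with earlier catches. Record working trap days for each cup.

If the cattle still wreck them, trap intensively before turnout, then ask about placing traps among fallen limbs or thorn scrub, recording that as a different microhabitat.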